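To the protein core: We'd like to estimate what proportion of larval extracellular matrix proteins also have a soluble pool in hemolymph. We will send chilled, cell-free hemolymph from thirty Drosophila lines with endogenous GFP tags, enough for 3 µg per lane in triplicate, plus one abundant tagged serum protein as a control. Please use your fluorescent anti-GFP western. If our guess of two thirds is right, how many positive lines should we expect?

Thanks for the details. You would be estimating a prevalence with a detector whose hit rate is unknown. Such counts run low by whatever fraction the detector overlooks, and repeating the measurement won't recover targets that it consistently fails on.

Your guess implies twenty circulating proteins, but at 40% sensitivity you would see about eight and conclude that soluble pools are the exception. That is a realistic possibility. Though data are few, this assay can lose half or more, probably through tag interference, tag removal or background.

We can give you a forecast only by measuring the miss rate on our own blots. Please add at least five, and preferably ten, established circulating proteins with similar endogenous tags, covering your candidates' sizes, abundances and processing. Send untagged and intracellular GFP larvae too, for background and leakage. We will score everything alike and report the fraction of known proteins detected, with its 95% Wilson interval. Strong transcription won't earn any blank a "negative" label. Your hypothesis predicts about twenty times that fraction, and this is the number to compare with your count.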